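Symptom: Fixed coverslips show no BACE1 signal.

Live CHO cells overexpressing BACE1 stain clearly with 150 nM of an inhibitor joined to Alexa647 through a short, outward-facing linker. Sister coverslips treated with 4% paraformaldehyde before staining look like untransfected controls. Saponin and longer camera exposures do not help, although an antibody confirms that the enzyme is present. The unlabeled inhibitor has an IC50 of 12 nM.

Likely cause: The dye has weakened binding. A fluorophore rivals the inhibitor in size and can change its potency a hundredfold, even on an exposed linker. Live overexpressing cells can hide this weakness. Why fixation exposes it is unproven.

Check: Assay the conjugate beside its parent, with probe-only wells to reveal dye interference. Estimate occupancy as c/(c + Kd), where c is free probe and IC50 roughly substitutes for Kd. If Kd were 450 nM, your 150 nM stain would fill only a quarter of the sites before washing.

Remedy: Replace the cyanine Alexa647 with a sulfonated rhodamine, preferably Alexa488, and accept the extra autofluorescence. This ranking has limited support, so assay the replacement too. Apply 100 to 300 nM to fixed cells for 15 minutes at room temperature, with unfixed cells alongside, and titrate. If only the unfixed cells stain, try labeling before fixation. Trust the signal once it vanishes both after preincubation with about 2 µM unlabeled inhibitor and with an active-site mutant.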